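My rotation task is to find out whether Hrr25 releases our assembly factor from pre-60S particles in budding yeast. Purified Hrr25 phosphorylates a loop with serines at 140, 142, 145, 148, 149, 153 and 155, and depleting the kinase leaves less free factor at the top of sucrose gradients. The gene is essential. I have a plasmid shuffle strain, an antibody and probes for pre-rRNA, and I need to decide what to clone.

Hrr25 is a casein kinase 1, so 142, 145 and 148 catch my eye with their three-residue spacing. I'll check their conservation and make that triple alanine mutant right alongside 7A. Waiting on 7A is risky: if the loop helps grip the particle, the extra changes could let the factor fall off unphosphorylated. Growth, gradients and northerns could all look normal while the triple would have jammed.

The same cloning round gets 142/145, 145/148, the triple plus 149, the other four serines alone, and the triple glutamate. After shuffling, I'll spot dilutions and run gradients against wild type. Whichever allele leaves most factor on pre-60S gets northerns and an overexpression test. I'd expect its glutamate counterpart to do better, provided the mimic works.

I'll also compare the proteins in the kinase assay. If 7A labels more weakly than the triple but grows better, I'll see whether it still comes off without Hrr25. I need that check because the loose-binding idea rests on inference from one factor. My sites might simply be redundant, in which case 7A will be the informative allele.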